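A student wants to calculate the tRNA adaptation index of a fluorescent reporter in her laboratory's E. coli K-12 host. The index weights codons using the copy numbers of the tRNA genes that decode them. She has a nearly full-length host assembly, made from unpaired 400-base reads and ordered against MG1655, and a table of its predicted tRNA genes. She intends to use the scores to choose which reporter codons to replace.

A hasty calculation would mark some well-supplied codons as poorly served, because her table probably lacks about half the host's tRNA genes.

Question 1. Why can she not simply double the counts?

The losses are uneven. Tandem arrays that interrupt contigs tend to be lost whole, and most rRNA operon tRNAs are lost too, while isolated genes generally remain. An anticodon can therefore fall from several copies to none. Expect roughly 46 of 86 genes, although the figure varies with the pipeline.

Question 2. Which copy numbers should she use?

She should run the same predictor on MG1655 and align her draft to it. For loci missing at repeat breaks, she should use the complete reference counts and state that assumption. Any isolated gene absent from unique sequence needs checking before she calculates the weights.

Question 3. Would greater depth let her count the genes directly from the assembly?

No, it would not, because equally short reads still cannot cross the repeats. She needs reads that span those loci, or PCR and sequencing across them.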